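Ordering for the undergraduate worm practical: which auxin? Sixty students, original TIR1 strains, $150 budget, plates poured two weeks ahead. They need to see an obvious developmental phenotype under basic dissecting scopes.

Buy plain indole-3-acetic acid (IAA), at least 98% pure. It works well with original TIR1, and 5 g should fit comfortably within your budget. At the usual 1 mM you need just 175 mg per liter, enough for about a hundred 6 cm plates. Three liters would give each student four auxin plates with spares.

Make a 400 mM stock in ethanol (70 mg/mL) and add 2.5 mL per liter of NGM cooled to about 55°C. Give control plates the same amount of ethanol. Two weeks of storage is fine at 4°C in the dark. Seed with concentrated OP50 a day or two before use, since IAA can thin the lawn, mainly at around 4 mM. Ethanol-dissolved NAA is unlikely to fix that.

Its potassium salt, K-NAA, also at 1 mM, is an option if plates will sit in the light or you want to avoid ethanol, as it is more photostable than IAA and dissolves in water. However, a strain that arrests on one may not on the other, and neither is consistently better. If you want K-NAA, or IAA gives a weak phenotype, pilot both with solvent and untagged controls. Skip 5-Ph-IAA, which is intended for TIR1(F79G).

For an obvious phenotype, use your strain with the strongest larval arrest, ideally with TIR1 expressed throughout the soma. Plate L1s about three days before scoring at 20°C, so students compare small larvae with egg-laying adults. Around 50 per plate keeps the controls fed. Test a few plates from the batch a week before class, while there's still time to repour.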